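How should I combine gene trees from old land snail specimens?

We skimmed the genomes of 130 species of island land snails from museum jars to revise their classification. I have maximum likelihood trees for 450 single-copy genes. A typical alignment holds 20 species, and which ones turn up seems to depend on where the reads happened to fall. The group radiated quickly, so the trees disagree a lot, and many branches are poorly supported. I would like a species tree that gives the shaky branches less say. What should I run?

**Best answer**

Run Asteroid, unweighted ASTER (the newer ASTRAL) and ASTRAL-III. With 20 of 130 species per alignment, you are missing about 85% per gene, and that should drive your choice.

What you describe wanting is hybrid weighted ASTRAL, which discounts unreliable quartets. It beats ASTRAL-III when 20–60% of species are randomly absent, but at 80% it can lose, even with noisy gene trees.

1. For every gene, calculate 1 − (species present / 130).
2. Plot presence against your taxonomy to confirm that the gaps are scattered. Loci confined to particular clades would point to support-weighted ASTRID instead, although that advice is only established up to roughly half missing.
3. Give all three programs your original gene trees. Adding supports can arbitrarily resolve polytomies among identical sequences. ASTRAL-III ignores supports anyway, and you need not collapse weak branches.
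4. Expect Asteroid usually to be the most accurate of the three. ASTRAL-III should keep up with ASTER at your coverage, but can fall well behind if filtering takes you above 90% missing. Adding Asteroid's splits to its search largely repairs that.
5. If you use ASTRID as a quick cross-check, make sure it imputes distances for species pairs that never occur together. Its performance is uneven on data this sparse.
6. Flag every clade on which the trees conflict before revising any names.

The evidence for the reversal is narrow, its cause is unknown, and it does not establish how Asteroid or ASTER ranks against weighted methods. More genes or newer software could change the order. To check your case, simulate genes on a plausible snail tree, delete sequences to match your gaps, and re-estimate trees and supports. Then compare each method's Robinson–Foulds error on the same replicates.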